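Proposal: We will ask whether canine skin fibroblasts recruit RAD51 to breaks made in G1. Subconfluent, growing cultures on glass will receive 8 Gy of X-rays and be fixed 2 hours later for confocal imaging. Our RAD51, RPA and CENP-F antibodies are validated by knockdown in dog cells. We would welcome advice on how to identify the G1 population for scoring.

Review: Antibody specificity is the usual concern in a new species, but the knockdowns cover that. My concern is that cells will be classified two hours after the event of interest. Whenever members of a population can change category during such a gap, they bring their history with them, and the new category gets the credit.

Here, a cell irradiated in G2 or mitosis could divide into two damaged daughters, both correctly scored as G1. You would overestimate G1 recruitment, or report it where there is none. This probably happens in human fibroblasts despite the G2 checkpoint. In dog cells it is a suspicion to test.

Neither CENP-F nor EdU begun shortly before irradiation can expose those daughters, so include parallel cultures that cannot divide. Find the lowest nocodazole concentration at which shams accumulate mitoses without anaphases or telophases, starting at 50 ng/mL. Treat sham and irradiated cultures with drug or vehicle from 1 hour before exposure until fixation, with EdU throughout. Score interphase, 2N nuclei negative for CENP-F and EdU, and subtract each matching sham. Confirm that S/G2 cells still form foci in the drug, and attribute to G1 only the response that survives the block.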